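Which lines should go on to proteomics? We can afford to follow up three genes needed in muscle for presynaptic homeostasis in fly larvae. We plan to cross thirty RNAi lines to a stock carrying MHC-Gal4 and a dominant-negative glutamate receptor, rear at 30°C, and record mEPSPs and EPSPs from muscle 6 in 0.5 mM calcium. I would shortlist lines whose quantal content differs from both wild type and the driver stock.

Change the temperature first. Compensation for that receptor is complete at 25°C, partial at 29°C and lost at 30°C, so your screen would show failures without any knockdown. Rear everything at 25°C if expression suffices. Retest any warm-reared failures there and verify knockdown, since cooling weakens Gal4. Persistence argues against heat, whereas recovery could mean less heat or less expression.

Then drop the double requirement. MHC-Gal4 alone gives smaller mEPSPs and raises quantal content by about a third at 25°C and half at 30°C. A real hit can therefore have wild-type quantal content with an EPSP under half normal.

Measure this offset by comparing wild type with heterozygous driver larvae carrying a neutral hairpin, and check transgene-only larvae against wild type. Test each line against the driver, reading both amplitudes beside quantal content (mean EPSP divided by mean mEPSP). If mEPSPs shrink further, full compensation leaves the EPSP unchanged.

Send a gene to proteomics only if its defect holds against the driver and the receptor impairment alone is compensated at that temperature.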